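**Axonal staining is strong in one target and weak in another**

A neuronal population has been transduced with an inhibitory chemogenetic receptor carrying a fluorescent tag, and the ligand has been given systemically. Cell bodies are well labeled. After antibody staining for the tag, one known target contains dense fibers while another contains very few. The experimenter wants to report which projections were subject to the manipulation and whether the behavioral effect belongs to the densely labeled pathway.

**Possible causes.** The weak target may receive few transduced axons, or it may receive many that carry little receptor. Staining a receptor fusion cannot distinguish these cases, even with amplification. Since systemic ligand acts at cell bodies, unseen axons can also lose output. Reading the stain as a projection map therefore risks exaggerating specificity.

**What to do.**

1. Obtain a projection map from an unfused reporter. This is the most important step. Reporter-only controls will serve if serotype, promoter, titer, volume, coordinates and expression time are comparable. Alternatively, co-express a distinguishable cell-filling reporter and compare within animals.
2. Check that both constructs label similar cell-body populations. Spread into a neighboring nucleus can add projections of its own.
3. Process and image matched target sections identically. If the unfused reporter covers more territory, treat all of it as potentially affected. This identifies outputs that could have been inhibited without proving that they were. If both maps favor the same target, preferential targeting is supported.
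4. To assign behavior to one projection population, restrict expression and repeat the test. In a Cre line, place a retrograde Cre-dependent Flp vector in the target and a Flp-dependent receptor vector at the cell bodies. Collaterals of those neurons will still be exposed.
5. Before describing any target as spared, measure transmitter release there with and without ligand.

**If only fusion staining exists.** State where receptor was detected and that inhibition may have extended to other projections. Avoid saying that the neurons project "predominantly" to the bright region.

**Limits.** The evidence for this mismatch is qualitative and supplies no correction factor, so check each construct. Trafficking is the probable cause, but expression level and injection variability may contribute. The concern is smaller with a separately translated reporter. When ligand is infused locally at terminals, receptor distribution is itself the relevant measurement.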